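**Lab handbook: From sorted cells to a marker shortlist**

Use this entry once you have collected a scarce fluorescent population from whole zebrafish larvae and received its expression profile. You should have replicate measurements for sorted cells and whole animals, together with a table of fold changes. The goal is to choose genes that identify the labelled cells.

The usual approach is to drop stress genes and take the highest remaining hits, but these may be pancreatic enzymes. A few co-sorted digestive cells can dominate because their transcripts are abundant and exclusive. GFP-versus-PE gating, microscopy and replication do not exclude this.

1. Gate reporter-negative siblings identically. Their positive rate divided by the transgenic rate estimates the autofluorescent share. Tighten the gate if it is appreciable.
2. Image the viscera, since weak reporter activity also admits cells. If pilot qPCR shows enriched elastase, trypsin or chymotrypsinogen, remove the viscera or add a second label. Steps 1 and 2 are untested precautions, so recheck afterwards.
3. Assign top genes to tissues. Set aside single-organ blocks and genes tracking them across replicates, because they probably share a source.
4. Search as deep as the known, tissue-restricted markers, because real candidates may rank in the hundreds.
5. Validate across that range, including stress-like candidates, by in situ hybridization in intact larvae. Sorted RNA cannot reveal where a transcript originated.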